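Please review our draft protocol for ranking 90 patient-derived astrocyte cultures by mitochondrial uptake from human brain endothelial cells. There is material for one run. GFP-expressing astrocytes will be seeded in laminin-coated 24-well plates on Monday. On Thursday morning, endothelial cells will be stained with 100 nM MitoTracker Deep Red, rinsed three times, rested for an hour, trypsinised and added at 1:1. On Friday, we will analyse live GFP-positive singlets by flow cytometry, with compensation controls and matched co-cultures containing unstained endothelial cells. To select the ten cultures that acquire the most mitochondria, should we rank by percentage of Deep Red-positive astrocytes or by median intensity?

Your two metrics have different weaknesses. Percentage positive depends on the gate and saturates when most cells acquire signal, while the median misses uptake confined to a minority. Both, however, assume that Deep Red in an astrocyte arrived inside a mitochondrion.

Your GFP and singlet gates should exclude most donor cells and attached pairs, and your controls handle spillover and autofluorescence. None of them detects dye moving on its own. MitoTracker Deep Red is not permanently confined to the mitochondria first stained: it can leave donor cells and label a neighbour's own mitochondria. Three rinses and an hour's rest remove much of the free dye, but the donors remain a reservoir throughout an overnight co-culture at 1:1. Unstained donors cannot reveal this because they have no dye to lose.

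Such transfer can greatly exceed true organelle transfer, and you cannot assume it adds an equal background to every culture. Dye accumulation depends on mitochondrial mass, membrane potential and cell contact, all of which may differ among patients. You could therefore get a clean, reproducible top ten that mainly reflects the astrocytes' own mitochondria. A conditioned-medium control would detect some leakage, but would miss contact-dependent dye transfer and could not correct the ranking.

With either metric, you run a high risk of selecting the wrong cultures and having no material left to find out. Postpone Monday's seeding and replace the dye with endothelial cells stably expressing a mitochondrially targeted red or far-red fluorescent protein. Before committing the patient cultures, pilot those donors on expendable astrocytes, confirming that transfer is detectable by flow and that positive cells contain labelled mitochondria by confocal imaging. Then rank by percentage of reporter-positive astrocytes, gated against each culture's unlabelled-donor control, since true transfer will probably involve too few cells to move the median.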